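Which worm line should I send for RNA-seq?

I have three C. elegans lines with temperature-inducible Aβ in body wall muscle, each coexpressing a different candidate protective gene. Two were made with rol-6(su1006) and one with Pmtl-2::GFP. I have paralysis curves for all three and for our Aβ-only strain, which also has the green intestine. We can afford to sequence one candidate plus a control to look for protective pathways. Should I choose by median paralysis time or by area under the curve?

Best answer: The median (T50) is fine, but you need another control before choosing. With the same inducible Aβ construct, Rollers paralyze later than intestinal GFP strains, despite their already awkward movement. Either statistic would favor your two Rollers, and you could spend the budget on a gene that does nothing.

Get a Roller expressing wild-type Aβ alone in the same temperature-sensitive smg-1 background. Pilot both markers, then shift synchronized L3 larvae of all five strains from 16°C to 25°C. Score every two hours from 12 to 18 hours after the shift, starting early for the GFP lines. Use three populations per genotype, totaling over 100 worms, in each of at least three runs.

Within each run, calculate T50(candidate) minus T50(Aβ-only strain with the same marker), and shortlist candidates with a consistently positive difference. Don't substitute a fixed Roller correction, since the delay is known from only a few strains and its size may vary.

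Check by immunoblot that your favorite doesn't simply make less Aβ, then sequence it alongside its own matched reference.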